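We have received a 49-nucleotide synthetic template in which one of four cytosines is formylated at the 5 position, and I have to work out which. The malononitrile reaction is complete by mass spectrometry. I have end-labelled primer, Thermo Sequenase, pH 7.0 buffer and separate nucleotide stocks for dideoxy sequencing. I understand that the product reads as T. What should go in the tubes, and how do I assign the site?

A hasty read would mistake a stalled strand for a termination band. Treating the adduct as T and supplying more dATP makes this worse, because the enzyme pauses after inserting A, leaving bands across all lanes. It also accepts G at pH 7.0, and that route gives cleaner extension.

The key is therefore a mix with fourfold more dGTP than dATP: 150 and 37.5 µM respectively, plus 75 µM each of dCTP and dTTP. Give each 10 µL reaction 3 pmol primer, 4 pmol template and 2 U polymerase, then incubate at 60 °C for two hours.

Prepare six tubes. Four receive one standard terminator each: ddATP at 1.125 µM, ddGTP at 4.5 µM, ddCTP at 2.25 µM or ddTTP at 3 µM. These alone could report the adduct as C. The fifth receives 112.5 µM 3,7-dideaza-ddATP, possibly custom-made, and the sixth receives no terminator.

Assign the site where lane five strongly exceeds lane six, reducing the analogue if it also marks template T positions. This readout is qualitative and lightly tested, so verify it on a known template.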